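When erythroblasts expanded from unsorted adult human blood mononuclear cells are matured in dishes, the basal medium affects how many reticulocytes you get, even with 10% plasma or serum. On day 8, expect over half of the cells to be enucleated in human plasma-like medium (HPLM), against roughly a quarter in Iscove's medium (IMDM) or the serum-free expansion medium SFEM. HPLM also gives more cells. If you adjust only the supplements, or blame the cells, you can overlook the base.

HPLM's plasma-like nutrient and salt levels are a possible explanation, but the responsible components are unknown. Enucleation is still rising on day 8, so whether HPLM raises the final level or just gets there sooner is unsettled.

For a day 8 harvest, use HPLM as follows.

1. Add 2% human serum, 500 µg/mL holo-transferrin and 3 U/mL erythropoietin (EPO). Cells grow in 1% serum, but enucleation declines below 2%.
2. With serum, omit insulin and heparin, since yield holds without them. With 10% plasma instead, a workable recipe keeps 10 µg/mL insulin and 4 U/mL heparin.
3. Refresh the medium on days 3 and 6. Keep serum and transferrin through day 6. In serum-containing medium, EPO is needed only for the first three days.

In HPLM, serum is needed mainly for its cholesterol, and without a source viable counts fall within three days. For serum-free culture, substitute 10 µg/mL low-density lipoprotein, or 2.5 µM cholesterol with 0.1 mg/mL methyl-β-cyclodextrin. Expect similar or slightly lower yields.

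Judge conditions by reticulocyte yield, which is cell count multiplied by enucleated fraction. Score CD235a-positive, DRAQ5-negative cells as enucleated, exclude extruded nuclei (under 7 µm) from counts, and confirm on cytospins.

The 2% serum and serum-free recipes also work for erythroblasts from cord blood and purified CD34-positive progenitors, although an advantage over IMDM isn't established for them. Nor is it established for immortalized lines or bioreactors, so compare media there too. Don't count on enucleation alone to show that the cells function normally.

Before attributing low enucleation to your cells, split one batch between your current base and HPLM, matching supplements, density and feeding. Measure enucleation and yield on day 8, and on your usual harvest day if that is later. If both media do poorly, examine the cells and supplements. If your base catches up in yield, the gain is only speed. If HPLM yields more when you need to harvest, confirm with other donors and switch.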